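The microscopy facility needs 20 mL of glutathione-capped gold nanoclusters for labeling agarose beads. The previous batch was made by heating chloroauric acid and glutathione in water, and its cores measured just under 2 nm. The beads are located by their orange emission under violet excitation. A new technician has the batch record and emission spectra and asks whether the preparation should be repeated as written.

Growth at the mixture's natural pH of about 2 is a drawback when clusters must act as peroxidase mimics, which calls for growth near pH 10. These beads are detected by luminescence, so the standard preparation is appropriate.

1. Prepare 20 mL containing 2 mM chloroauric acid and 3 mM glutathione. Leave the pH alone, since this recipe was developed for emission.
2. Stir at 70 °C for 24 hours to grow the clusters.
3. Purify as before and compare the emission spectrum with the previous batch, because brightness is what the facility needs.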